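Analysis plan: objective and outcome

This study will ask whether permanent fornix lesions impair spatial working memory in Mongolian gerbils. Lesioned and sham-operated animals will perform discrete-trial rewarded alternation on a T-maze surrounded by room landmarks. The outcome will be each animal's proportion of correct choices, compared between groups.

Stationary testing misses a deficit that rotation reveals in rats under chemogenetic subicular inhibition. Since that benefit is only a possibility for lesioned gerbils, we will interleave both versions after pretraining, at identical delays. Rotated trials will use unpredictable 90° or 180° turns between sample and choice, with start and correct location fixed in room coordinates.

We will estimate each version's lesion effect and the lesion-by-task interaction. We will retain rotation if it increases the deficit with shams well above chance, and proceed with stationary testing alone if that detects the deficit equally clearly.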